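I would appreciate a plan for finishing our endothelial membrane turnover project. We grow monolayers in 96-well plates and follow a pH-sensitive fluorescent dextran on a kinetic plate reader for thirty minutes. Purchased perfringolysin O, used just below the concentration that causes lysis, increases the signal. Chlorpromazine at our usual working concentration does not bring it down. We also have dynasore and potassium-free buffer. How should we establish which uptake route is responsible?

The usual first move is to show that chlorpromazine blocks transferrin uptake and then declare the response clathrin-independent. That leaves the condition of cells receiving both agents unknown. An inhibitor can make a tolerated toxin dose damaging, and uptake associated with repair might then hide inhibition in your whole-well signal. The evidence comes only from pneumolysin in glia, and the mechanism is unsettled, so build the test into your plate.

1. Lay out a toxin dilution series reaching well below your current concentration. Give every dose parallel vehicle, inhibitor, toxin and combination wells. Titrate on your endothelium, since hemolytic units transfer poorly between cell types.

2. Image matched wells with propidium iodide and a total nuclear stain during the same thirty minutes. Calculate positive cells divided by total cells for every group. The combination wells matter most, because nothing you have done so far tests their integrity.

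3. Retain doses where toxin clearly raises uptake, permeabilization is below about 5%, and inhibitor adds no damage. If the drug sensitizes cells, reduce the toxin and compare at matched cytotoxicity. Switch inhibitors if no dose works.

4. Calculate R(t) = [F(t)/F(0)] with toxin ÷ [F(t)/F(0)] without toxin, where F is well fluorescence. Use inhibitor alone as the denominator for the combination. Compare areas under R(t) within each experiment.

5. Verify drug activity with transferrin, then try dynasore and potassium depletion, each with its own activity and damage controls.

If inhibition appears at low doses and vanishes only where damage climbs, the high doses cannot identify the route. If several validated treatments fail across doses in intact monolayers, independence is credible. If they all reduce uptake, clathrin involvement is plausible but unproven. Whichever you find applies to dextran, and entry of the toxin itself would need a separate measurement.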